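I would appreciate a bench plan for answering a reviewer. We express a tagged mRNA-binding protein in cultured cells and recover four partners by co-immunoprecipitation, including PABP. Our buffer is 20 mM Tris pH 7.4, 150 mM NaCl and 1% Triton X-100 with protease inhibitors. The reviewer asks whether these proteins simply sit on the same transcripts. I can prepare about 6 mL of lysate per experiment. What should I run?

Run RNase digestions at three salt concentrations, each with its own mock digestion. In your buffer alone, tightly packed mRNA-protein particles can withstand even 100 µg/mL RNase A, making passengers on a transcript look like protein-bound partners. Higher salt can make that RNA accessible.

1. Pre-clear the lysate and dispense six 900 µL portions.
2. Add 3 µL of 5 M NaCl to two tubes, 63 µL to two and 93 µL to two. At a final 1 mL, these give 150, 450 and 600 mM.
3. Add 5 µL of 20 mg/mL RNase A to one tube per pair and enzyme buffer to the other. Bring all to 1 mL with salt-free buffer.
4. Incubate them together, initially for 30 minutes at 25 °C. That timing is unvalidated and salt changes enzyme activity, so assay residual RNA and adjust.
5. Immunoprecipitate, use the same washes throughout, and probe for bait and partners.
6. Divide the digested partner/bait ratio by the mock ratio at each concentration. Collect about four independent experiments.

Give most weight to the highest concentration where the mock keeps the partner. If RNase removes it only at high salt, report a protected RNA bridge. If RNase removes it everywhere, the bridge is accessible. If salt alone removes it, try something intermediate, and accept that it may remain unclassifiable. If it always stays, protein-mediated association is likely, though direct binding is unproven. Retest persistent PABP with RNase I, as poly(A) is a poor RNase A substrate.

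Protection has little published support and no established salt threshold, so cross-check on sucrose gradients after low-salt and high-salt digestion. Freed bait should sediment more slowly. Avoid very low salt, around 25 mM, where RNase A can drag bait into heavy material, an artifact you can detect by blotting for the enzyme. Resistance to 30 mM EDTA or 1 mM puromycin argues against translating ribosomes holding the particle together.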